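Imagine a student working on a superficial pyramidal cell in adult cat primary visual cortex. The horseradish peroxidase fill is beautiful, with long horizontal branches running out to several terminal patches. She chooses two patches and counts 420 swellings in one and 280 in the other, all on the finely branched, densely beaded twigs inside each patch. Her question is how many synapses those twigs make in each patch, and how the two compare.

What an anatomist notices here is the location of the swellings: every one lies on a twig within a terminal cluster. Location matters because it tells us how far to trust a bead seen by light microscopy.

Trouble comes when a count includes the straight, sparsely beaded stretches running from one cluster to another. Only about half the beads there make synapses, while the remainder house mitochondria and lack vesicles. Such beads have to be tallied apart and multiplied by roughly 0.55.

Our student has none of them in her data. Within the clusters of these cells, almost every bouton makes a synapse, so she should take the ordinary route of one synapse per swelling. She reports about 420 in the first patch and about 280 in the second, a ratio of 1.5. Scaling those numbers down would throw away real connections.

As with any bouton count, she should say what she accepted as a swelling and call the figures light-microscope estimates. Then she can go ahead and write up her comparison.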